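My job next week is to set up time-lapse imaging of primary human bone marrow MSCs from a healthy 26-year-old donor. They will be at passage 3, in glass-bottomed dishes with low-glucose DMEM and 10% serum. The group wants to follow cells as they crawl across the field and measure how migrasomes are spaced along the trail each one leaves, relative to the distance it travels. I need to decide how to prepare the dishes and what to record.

I'll coat with fibronectin, as usual. It is the standard surface for getting trails behind migrating MSCs, and those trails are what I have to measure.

There is a case in which I would choose differently. If the job were simply to image as many migrasomes per cell as possible, I would put poly-L-lysine on the glass at 5 µg/cm² and fix at about 24 hours. At that time, marrow MSCs like ours carry more on it than on fibronectin, laminins, collagen IV or plain glass.

But my measurement is spacing along a travelled path. An MSC can also make migrasomes while staying put, by drawing in an edge and leaving fibres behind. On poly-L-lysine most appear to arise that way, though the support for this is only anecdotal. Extra migrasomes around a stationary cell would add nothing to my dataset, so a higher total is no reason to change.

That leaves these steps.

1. I'll coat the dishes with fibronectin at 5 µg/cm² and seed sparsely enough to tell neighbouring trails apart.
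2. I'll film during roughly the first day. Waiting won't enrich the cells, since on fibronectin migrasomes per cell decline from 24 to 72 hours and detached ones become more common.
3. I'll track each cell and use the movie to separate true trails from fibres left by an edge retracting in place.
4. At about 24 hours I'll fix, stain with fluorescent wheat germ agglutinin and revisit the same fields, marking swellings along the fibres and at their forks and ends. A TSPAN4 stain will confirm that they are migrasomes.
5. I'll measure their spacing against each track, then repeat with an independent culture.

I have no need for a coating comparison here. I'm booking the microscope and preparing fibronectin dishes.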